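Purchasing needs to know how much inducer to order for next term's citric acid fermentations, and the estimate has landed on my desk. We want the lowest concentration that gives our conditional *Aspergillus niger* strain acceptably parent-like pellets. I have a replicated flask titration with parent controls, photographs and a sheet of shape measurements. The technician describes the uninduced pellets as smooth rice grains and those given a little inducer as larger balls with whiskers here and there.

Whiskers appearing only here and there suggest that normal hyphae are coming back unevenly. That would reduce solidity, while the change from grains to balls reduces aspect ratio. Since morphology number is about (solidity/aspect ratio)^1.5, it could show no benefit from a dose that works, and I would order too much.

First I will magnify those whiskers to establish whether they are sound hyphae, fraying or outline artefacts. Uneven regrowth is a thinly documented explanation, so I cannot assume it. If they are sound, solidity stays out of my decision.

Then I will agree tolerances with the team for diameter, aspect ratio and pellet area as a percentage of all fungal area. For each, I will graph the difference from the parent at the same concentration, with uncertainty calculated between flasks. The lowest concentration meeting all three wins, since full-sized pellets might still be elongated.

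The order is that concentration × working volume × number of runs. I will mark it provisional until we confirm the morphology in the fermenter.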